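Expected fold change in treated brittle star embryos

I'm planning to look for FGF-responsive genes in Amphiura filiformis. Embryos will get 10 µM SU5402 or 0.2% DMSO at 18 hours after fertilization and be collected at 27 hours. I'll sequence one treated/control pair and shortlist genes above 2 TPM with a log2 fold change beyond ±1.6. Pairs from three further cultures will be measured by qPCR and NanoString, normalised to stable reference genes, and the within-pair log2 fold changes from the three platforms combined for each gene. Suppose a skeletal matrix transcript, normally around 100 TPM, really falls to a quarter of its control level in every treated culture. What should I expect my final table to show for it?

A fall to a quarter is a log2 fold change of −2, so the obvious expectation is that the transcript drops from about 100 to about 25 TPM in the sequenced pair. Both values are far above your 2 TPM floor, and the change passes your −1.6 cutoff, which is roughly a threefold fall.

Could combining three platforms distort that? Sequencing, qPCR and NanoString do measure RNA differently, and each has its own efficiency for a given transcript. However, you are combining ratios of treated to control samples measured on the same platform, so that efficiency appears in both halves of the ratio and largely cancels. To erase or reverse a fourfold fall, a platform would have to respond very differently to the two samples, or be working near background or saturation. A transcript at 25 to 100 TPM should be comfortably measurable on all three, and stable reference genes take care of differences in input. The remaining disagreement should be roughly a few tenths of a log2 unit. Noise could occasionally leave the single sequenced pair just short of the cutoff, but it is much more likely to pass.

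The straightforward expectation holds. Your table should show the transcript as downregulated by SU5402, with a combined log2 fold change near −2, or about 25% of control, and with sequencing, qPCR and NanoString agreeing in direction and approximate size.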